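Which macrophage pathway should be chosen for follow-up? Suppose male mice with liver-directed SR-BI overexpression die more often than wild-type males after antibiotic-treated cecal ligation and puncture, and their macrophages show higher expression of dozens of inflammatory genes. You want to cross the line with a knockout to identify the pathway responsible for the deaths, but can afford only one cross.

Ranking genes by fold change assumes that the excess deaths begin with immunity. These males also have almost no adrenal lipid reserve and mount a subnormal corticosterone response to sepsis, despite only trace adrenal expression. That shortfall probably raises mortality, although inflammation driven directly by the transgene is another possibility, and steroids would act on both.

Test serum corticosterone a full 24 hours into sepsis, bleeding wild-type males at the same time of day. A clear deficit warns that your gene list may be confounded.

Next, pilot steroids against vehicle in both genotypes. Use 1.6 mg/kg 6α-methylprednisolone and 40 µg/kg fludrocortisone acetate in 20 mL/kg saline with 3% dimethyl sulfoxide. Inject subcutaneously as soon as surgery ends, then give half doses on each of the next four days. Compare survival and gene expression with each genotype's own vehicle group. A smaller difference between treated genotypes is insufficient, because the controls may have deteriorated.

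Commit to the cross once you have reviewed the candidates across all four groups.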